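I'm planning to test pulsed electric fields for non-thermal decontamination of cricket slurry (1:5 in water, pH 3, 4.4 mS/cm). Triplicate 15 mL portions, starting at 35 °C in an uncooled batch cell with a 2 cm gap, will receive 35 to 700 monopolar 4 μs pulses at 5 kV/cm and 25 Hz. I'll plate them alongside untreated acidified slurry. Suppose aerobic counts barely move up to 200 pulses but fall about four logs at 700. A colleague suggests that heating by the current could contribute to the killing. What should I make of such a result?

Plate counts record only whether cells can still form colonies, so electrical and thermal killing look the same. Your colleague's suggestion can be sized from the energy delivered, which per unit volume is conductivity times field squared times pulse duration. At 0.44 S/m, 500,000 V/m and 4 μs, that is about 0.44 J/mL, or 0.1 °C per pulse.

Without heat loss, 200 pulses would take the slurry from 35 °C to roughly 56 °C, and 700 would supply about 310 J/mL, enough to reach boiling. The electrodes will absorb some heat, and the voltage may sag, but the run lasts only 28 seconds and conductivity rises as the slurry warms. Even retaining half the heat gives about 72 °C, which kills vegetative cells within seconds at pH 3.

If the field did nothing except heat, you would therefore see just this pattern: little change after a brief rise to the mid-fifties, followed by a steep fall. Moreover, 5 kV/cm is weak for bacterial inactivation, which usually needs roughly 15 to 40 kV/cm. Your untreated control covers the acid alone, but not acid and heat together.

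I would read the four logs as mainly ohmic heating assisted by acid, and would not call it non-thermal. Measure the temperature with a fibre-optic probe, and reproduce that heating and cooling curve in acidified slurry without a field. Then deliver 700 pulses in short, cooled bursts, staying below about 40 °C. I expect heat alone to reproduce most of the killing and the cooled treatment to achieve little.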